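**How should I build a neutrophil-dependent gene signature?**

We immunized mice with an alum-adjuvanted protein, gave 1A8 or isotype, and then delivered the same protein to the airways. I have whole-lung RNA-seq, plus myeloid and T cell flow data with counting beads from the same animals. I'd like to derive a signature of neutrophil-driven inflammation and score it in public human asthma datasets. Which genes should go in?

The standard recipe takes the genes reduced by 1A8 and labels them neutrophil-dependent, but that assumes only neutrophils were lost. Alum priming favors eosinophilic inflammation, in which many eosinophils may bear Ly6G and be depleted as well. Your score could end up tracking eosinophilic asthma.

Start with the flow data. Define both granulocytes without Ly6G, taking eosinophils as high-side-scatter, Siglec-F-positive, CD11b-positive, CD11c-low events. From bead-based counts, compute 100 × (1 − treated/isotype) to get the percent loss of eosinophils, neutrophils and CD4 T cells. Also examine Ly6G on eosinophils from inflamed isotype lungs, using a fluorescence-minus-one threshold.

If eosinophils are stable, proceed with your list. If they dropped, sequence an anti-CCR3 group and its own isotype group, after confirming that neutrophils remain and eosinophil depletion is at least as deep. Genes responding only to 1A8 are your best candidates. Shared genes stay unassigned unless 1A8 also changes them in mice without eosinophils.

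Simply deleting known eosinophil transcripts won't suffice, because eosinophils also influence other cells' expression. Until this is resolved, call it an anti-Ly6G response signature.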